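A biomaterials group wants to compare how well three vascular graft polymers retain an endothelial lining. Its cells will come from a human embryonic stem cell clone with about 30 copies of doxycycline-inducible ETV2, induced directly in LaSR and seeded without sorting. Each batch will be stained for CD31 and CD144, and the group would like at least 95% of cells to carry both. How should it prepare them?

Start with what the cytometer counts. Let each starting stem cell leave E endothelial cells and U other cells after induction. Then:

Purity = E/(E + U).

Yield per input cell = E = purity × live cells harvested/cells seeded.

A full, healthy-looking well shows only that E + U is large. Unsorted cells all go onto the polymer, so this group needs U to be small relative to E.

Base medium strongly affects that ratio. With directly induced, high-copy clones, expect roughly a third of cells to be endothelial in LaSR, four fifths in mTeSR and nine tenths or more in plain DMEM/F12. Adding just insulin to the plain medium lowers purity.

The ratio can improve because more cells convert or because unconverted cells starve, and it is unknown which happens here. Higher purity therefore need not mean higher yield. Outcomes also vary among laboratories, so measure both:

1. Seed on Matrigel at one density within 100,000–300,000 cells/cm², chosen to give near confluence the next day. Record the number seeded.
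2. Induce parallel wells with 1 µg/mL doxycycline in plain DMEM/F12, DMEM/F12 plus insulin and LaSR.
3. Continue for three days, accepting the fall in cell numbers in plain medium.
4. Count live cells, stain for both markers and calculate purity and yield. Omit insulin from later runs if it reduces purity.
5. On day 3, replate on collagen IV in hECSR, which is human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. This restores numbers, although growth slows after about three doublings.
6. Confirm purity before seeding the polymers.

If plain DMEM/F12 raises purity and supplies enough cells to cover the samples, adopt it. Otherwise, retain LaSR and add a sort to reach the target.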